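This guidance is for assigning lineage to *Listeria monocytogenes* isolates from fruit packinghouses and similar environments. The usual shortcut reads molecular serogroups IIb and IVb as lineage I, and IIa and IIc as lineage II. However, a lineage III strain can type as IIb from its genome, and the shortcut then overcounts lineage I and undercounts lineage III. This happens in apple packinghouses, where lineage III can range from under a tenth to about two fifths of isolates, depending on the facility. Only a minority of those lineage III isolates type as IIb.

The error arises because ORF2819, the marker behind a IIb call, is not confined to lineage I. The marker really is present, so repeating the typing cannot expose the mistake.

When you have genomes, assign lineage by core-genome multilocus sequence typing (MLST). Build a neighbor-joining tree from pairwise allele differences, for example with the 1,827-gene scheme, and include references from all four lineages to identify the branches. Follow the tree wherever it conflicts with the serogroup. Record the marker pattern separately, without inferring an antigenic serotype, and report lineage as unconfirmed until the isolate is placed.

Without genomes, first check whether a tree of the seven concatenated MLST sequences, with the same references, places the publicly deposited sequence type (ST) 1512 correctly. This ST types as IIb but belongs to lineage III. If it lands there, the seven-gene tree is the first thing to try on your IIb isolates, with genome sequencing as the fallback if the control fails or support is weak.

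If you cannot place every isolate, one possible way to prioritize is to start with IIb isolates that have a novel or singleton ST. A singleton differs from all known STs at two or more of the seven loci, whereas an ST sharing at least six alleles with a member of a clonal complex joins that complex. Novelty alone does not establish lineage III or a misleading serogroup.

The shortcut is still right for most IIb clones in apple packinghouses, and it holds for IIa isolates there, including novel STs. For bench PCR, which targets the same marker, and for other crops or regions, take the cheap precaution of treating a lineage inferred from IIb alone as provisional. Check one isolate of each IIb ST by phylogeny before paying to sequence every genome.

By default, take lineage from the core-genome tree whenever genomes are available, and confirm a IIb isolate by phylogeny before counting it as lineage I.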